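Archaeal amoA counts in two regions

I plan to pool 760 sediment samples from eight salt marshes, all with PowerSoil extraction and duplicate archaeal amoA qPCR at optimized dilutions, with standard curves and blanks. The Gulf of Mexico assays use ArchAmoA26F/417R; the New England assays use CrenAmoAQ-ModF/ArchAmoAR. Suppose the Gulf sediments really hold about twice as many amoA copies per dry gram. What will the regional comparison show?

I start with what qPCR responds to, which is the templates that a particular primer pair can amplify, expressed relative to a standard. Archaeal amoA is diverse, and marsh sediments hold mixtures of lineages. These two pairs bind different sites, so each may miss or undercount a different part of that mixture. Because each region has its own pair, any difference in coverage is inseparable from geography.

How large would that need to be? A twofold difference is only about one PCR cycle. If the Gulf assay detected 40% of local copies and the New England assay 80%, the true difference would vanish. Reversing those illustrative figures would make it look fourfold. Mismatches near a primer's 3′ end can cost several cycles, and archaeal amoA primer pairs can disagree severalfold on the same DNA, so the plausible bias is at least as large as the effect.

Would the controls reveal it? Standard curves describe amplification of the standard, which usually matches the primers well. Dilution deals with inhibitors, and blanks reveal contamination, but none of these detects native variants that amplify poorly. If the regions actually had equal abundance, I could still get a convincing regional difference with perfect controls. Having 760 samples would only make the biased estimate more precise.

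I therefore cannot expect the comparison to recover the twofold Gulf excess. It will show the true ratio multiplied by an unknown assay bias, which could exaggerate, erase or reverse it, and the direction needs a test. I would run both pairs on a subset of extracts from all eight marshes, using a shared standard containing both target regions, and check primer coverage against local amoA sequences. I would then remeasure with one pair that covers both communities well, or apply a conversion only if the cross-comparison shows it is consistent.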